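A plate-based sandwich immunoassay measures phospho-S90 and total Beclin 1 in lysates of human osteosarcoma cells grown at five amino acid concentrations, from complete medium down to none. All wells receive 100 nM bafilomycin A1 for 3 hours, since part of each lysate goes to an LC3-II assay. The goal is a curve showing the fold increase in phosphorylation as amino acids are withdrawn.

Start with what contributes to each reading. Let P(a) be background-corrected phospho-S90 divided by total Beclin 1 at amino acid level a, without drug. The desired curve is R(a) = P(a)/P(complete).

Bafilomycin inhibits the vacuolar ATPase, which can generate reactive oxygen species, and this exposure can induce S90 phosphorylation even in complete medium. That happens before lysis, so a plate reader registers it just as a blot would.

Write the drug's fold effect at each level as d(a). Treated wells then yield:

Observed ratio = R(a) × d(a)/d(complete).

Equal dosing cancels only if d is the same everywhere. If the drug lifts the low fed baseline proportionally more, the curve flattens. Subtracting a constant is also unjustified, because the effects need not add.

Therefore, run drug-free wells at every concentration and calculate R from those alone. Use their treated partners for LC3-II flux and to measure d(complete), whose size is not well established. The oxidative explanation has limited support, so check separately whether 1 hour of pretreatment with 5 mM N-acetylcysteine prevents the rise in fed wells.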